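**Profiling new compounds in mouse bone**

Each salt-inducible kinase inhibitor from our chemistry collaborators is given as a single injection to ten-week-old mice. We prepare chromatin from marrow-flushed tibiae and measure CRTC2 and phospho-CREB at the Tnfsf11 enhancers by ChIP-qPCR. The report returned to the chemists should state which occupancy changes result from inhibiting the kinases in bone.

1. Collect serum across 30 minutes to 24 hours, including one hour, three hours and harvest. Assay parathyroid hormone (PTH) and the gene's other hormonal regulators. A compound that raises PTH can produce a hormone-sized response that a simple vehicle comparison would credit to bone kinases. Published experience is uneven, so test every compound, even when calcium is normal.

2. Include an inhibitor from another chemical family that does not move PTH. SK-124 is a candidate. Verify CRTC2 recruitment, since an inactive comparator tells you nothing.

3. Establish a time course for injected PTH and each drug. Bone may peak later than kidney, so borrowed timings can miss the response.

4. Calculate treated/vehicle ratios of percent input, using matched vehicles. Flag baselines near background, which exaggerate ratios.

5. Report responses to both inhibitors as likely on-target, and responses limited to PTH and a PTH-raising compound as likely indirect.

6. Test that assignment by blocking the PTH receptor, because correlation alone cannot establish it. Only the PTH-dependent responses should disappear.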